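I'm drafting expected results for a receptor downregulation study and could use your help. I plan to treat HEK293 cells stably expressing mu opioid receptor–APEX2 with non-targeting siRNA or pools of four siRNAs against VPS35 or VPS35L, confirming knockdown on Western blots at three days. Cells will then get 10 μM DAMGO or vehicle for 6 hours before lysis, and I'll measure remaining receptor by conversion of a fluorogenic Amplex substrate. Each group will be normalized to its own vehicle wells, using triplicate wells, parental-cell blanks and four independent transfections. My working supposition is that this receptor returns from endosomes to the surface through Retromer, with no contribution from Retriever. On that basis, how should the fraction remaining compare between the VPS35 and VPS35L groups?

The fraction remaining should be clearly lower with VPS35 knockdown, while the VPS35L group should resemble the non-targeting control.

DAMGO drives the receptor into endosomes, from which much of it normally returns to the surface. VPS35 is the core scaffold of Retromer, so depleting it should divert more receptor to lysosomes on each round of internalization. Six hours allows repeated rounds, and the resulting degradation reduces APEX2 activity. VPS35L is the corresponding subunit of Retriever, which on your supposition this receptor does not need. Both the control and VPS35L groups should still lose some receptor, because recycling is never complete. Normalizing each group to its own vehicle wells accounts for differences in cell number and starting expression.

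An siRNA in the pool could silence an unintended gene, but to overturn this prediction it would have to alter agonist-dependent degradation enough to cancel the VPS35 effect or mimic it in the VPS35L group. That is unlikely, particularly as pooling lowers the dose of each sequence and dilutes its individual off-target effects. It is no reason to expect a different ordering.

For your draft, you could write: "VPS35 depletion is expected to enhance DAMGO-induced receptor loss, whereas VPS35L depletion is expected to leave it unchanged relative to non-targeting siRNA." The size of the gap will depend on knockdown depth, and your Western blots will establish that an unchanged VPS35L result occurred despite successful depletion.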